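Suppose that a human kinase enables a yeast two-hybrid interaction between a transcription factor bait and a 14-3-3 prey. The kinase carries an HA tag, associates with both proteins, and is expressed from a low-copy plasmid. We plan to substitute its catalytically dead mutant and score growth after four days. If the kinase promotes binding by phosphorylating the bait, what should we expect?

The plan disables one function and records only an endpoint. Whenever something else can deliver that endpoint, the disabled function looks needless. On endothelial cells in serum, for example, two proteases clip annexin A2 to nearly the same size, so inhibiting either still leaves a clipped band.

Here, a kinase that touches both partners can probably hold them together without catalysis. The mutant may therefore grow even if our hypothesis is right, and we would discard a real candidate.

Growth with a dead kinase does not rule out phosphorylation, so record it as undetermined. Co-express the bait in mammalian cells with active kinase, dead kinase or empty vector, checking for comparable expression. Measure bait phosphorylation and binding to recombinant prey, and advance the kinase if its active form raises both above both controls.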